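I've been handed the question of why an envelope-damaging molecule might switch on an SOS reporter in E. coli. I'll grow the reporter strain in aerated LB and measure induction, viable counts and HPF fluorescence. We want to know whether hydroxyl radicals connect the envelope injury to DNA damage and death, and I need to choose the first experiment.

Dipyridyl is tempting, but it worsens DNA damage, HPF signal and killing in an aerobic E. coli strain exposed to membrane-active SM10, while killing nothing alone. Reports vary by lab and molecule, so I'll check ours, trusting failed rescue only if HPF falls to baseline.

Killing that persisted in confirmed anoxia, with little HPF signal, would show that death doesn't need reactive oxygen. SOS needs its own readout, and GFP requires oxygen to mature. I'll start with chelator-free cultures in both atmospheres, measuring survivors, HPF and SOS transcripts.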